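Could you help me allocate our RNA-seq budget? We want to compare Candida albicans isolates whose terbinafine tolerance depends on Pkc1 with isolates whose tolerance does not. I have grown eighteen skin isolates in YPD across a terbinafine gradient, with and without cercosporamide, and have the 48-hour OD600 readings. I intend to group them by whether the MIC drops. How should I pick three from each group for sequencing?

Repeat the sorting with staurosporine before you sequence anything. Cercosporamide can fail to enhance terbinafine even when Pkc1 supports tolerance, so your "independent" group could be full of dependent isolates. It reportedly even protects hypersensitive mutants from terbinafine. The direct evidence is narrow, but you can inspect your own plates for better growth with cercosporamide at inhibitory terbinafine doses.

1. Titrate staurosporine alone against each isolate, doubling from about 5 to 1,000 ng/mL. Keep the highest dose that leaves about 90% of growth.
2. Rerun the terbinafine gradients with and without it for 48 hours at 30°C.
3. Subtract blanks, divide by the matching terbinafine-free control, and compare the lowest concentrations that cut growth by 80%.
4. For isolates showing no shift, confirm that staurosporine enhances micafungin. That only establishes activity, so also check that it does not improve growth in terbinafine.

Then choose three clear responders and three verified nonresponders, if both groups still exist. Label them by staurosporine response until you have genetic confirmation, because this compound inhibits many kinases.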